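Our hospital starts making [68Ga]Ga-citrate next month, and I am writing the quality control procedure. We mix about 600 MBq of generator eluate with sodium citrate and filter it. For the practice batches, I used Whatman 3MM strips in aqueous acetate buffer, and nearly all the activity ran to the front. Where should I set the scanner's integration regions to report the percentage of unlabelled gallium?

Change the strips to iTLC-SG first. With your paper and buffer, unlabelled gallium may form two peaks, at roughly Rf 0.2 and 0.95. The second, probably an acetate complex, overlaps gallium citrate. No choice of regions separates them, and a failing batch can look excellent.

Make the mobile phase from 100 mL water, 0.58 mL glacial acetic acid and 1.36 g sodium acetate trihydrate. Apply a few microlitres and let the front travel 8–10 cm.

Your most important control is plain eluate, because not every site sees the same behaviour. It must give one peak around Rf 0.1, with nothing where a separate product strip peaks, around 0.9. Put your boundary on the baseline between them. Using counts corrected for decay and background, report the upper region's percentage of the total as purity, customarily above 95%.

The lower region should contain both free gallium and colloid. To measure colloid, develop another iTLC-SG strip in acid-citrate-dextrose solution A and take the percentage remaining at the origin. Record it without lowering the purity a second time.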